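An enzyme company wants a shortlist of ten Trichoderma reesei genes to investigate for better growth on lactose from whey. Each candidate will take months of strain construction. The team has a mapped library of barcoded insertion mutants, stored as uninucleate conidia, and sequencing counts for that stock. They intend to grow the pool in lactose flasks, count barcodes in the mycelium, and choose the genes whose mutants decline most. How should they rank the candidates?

The shortlist depends on what changes a barcode's share. Write final share as starting share × W × C, where W is the mutation's relative effect and C is chance. Then log2(final/starting share) = log2 W + log2 C. With independent errors, replicate correlation equals genetic variance divided by total variance. When chance dominates, the top ten largely reflect luck.

Hyphae do not separate and remix, so accidents among germlings may persist in flask biomass. Conidiation returns nuclei to mixable units. This explanation is unproven, but budget for correlations around 0.1 from liquid and 0.6 from spores formed on agar.

Therefore, replace the flasks with plates. Reserve some fresh conidia, spread the remainder on 1% lactose and 1% glucose agar, and sequence the mixed new conidia from each replicate.

W now includes sporulation. Subtracting the glucose score cancels sporulation defects common to both sugars. Average barcodes within genes, and shortlist those with fitness below −1.5 and fitness/standard error below −3 against both the reserve and glucose, favoring genes with several insertions.

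Support for this design is narrow, so check replicate agreement in a pilot and verify individual mutants before engineering begins.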